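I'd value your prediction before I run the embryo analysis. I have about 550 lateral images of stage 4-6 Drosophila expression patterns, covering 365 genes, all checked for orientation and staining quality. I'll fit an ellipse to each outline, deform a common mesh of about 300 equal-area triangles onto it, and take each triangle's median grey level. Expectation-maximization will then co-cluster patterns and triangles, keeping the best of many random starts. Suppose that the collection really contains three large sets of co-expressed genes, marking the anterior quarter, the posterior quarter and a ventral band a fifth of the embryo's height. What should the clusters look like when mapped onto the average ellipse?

Registration to an elliptical mesh relies on specimens having a similar convex outline, a consistent orientation and little internal tissue movement. Stage 4–6 Drosophila embryos suit it well, since they are essentially an ellipsoid with a surface layer of nuclei or cells. Gastrulation begins in stage 6 and could narrow the visible ventral band in the oldest embryos, but should only soften its edge.

The arbitrary triangle count would matter if domains were about one triangle in size. By rough geometry, each terminal quarter of the length covers 20% of the ellipse, or about 60 triangles. The ventral band covers 14%, or about 40, and is around two triangles deep at its centre. Mesh coarseness will therefore make borders jagged, but cannot plausibly erase or relocate these domains.

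The map should show an anterior cap, a posterior cap and a strip along the ventral edge, each associated with its own gene cluster, with the remaining dorsal and lateral trunk forming background. They should be largely contiguous even without a spatial constraint, because neighbouring triangles share expression profiles. Where the band overlaps the caps, triangles may join either domain or form small separate clusters, depending on the number of clusters allowed.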